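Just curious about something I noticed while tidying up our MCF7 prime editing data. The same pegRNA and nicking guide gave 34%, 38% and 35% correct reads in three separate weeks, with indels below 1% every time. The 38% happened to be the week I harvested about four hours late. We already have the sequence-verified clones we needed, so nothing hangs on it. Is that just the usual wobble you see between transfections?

Yes, that's the usual wobble, and 34%, 38% and 35% across separate weeks is very consistent. Small differences in confluence, passage number and transfection efficiency easily move editing by a few percentage points. Four extra hours could have added a little, but one late harvest can't separate that from chance, and I wouldn't change the protocol for it. If you write it up, report about 36% with a standard deviation of 2 percentage points across three independent transfections, with indels below 1%.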